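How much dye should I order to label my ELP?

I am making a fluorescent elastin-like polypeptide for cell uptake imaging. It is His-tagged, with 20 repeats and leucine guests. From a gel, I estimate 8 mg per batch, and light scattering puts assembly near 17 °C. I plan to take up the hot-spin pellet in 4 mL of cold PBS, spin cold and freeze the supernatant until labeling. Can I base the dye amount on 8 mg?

Base it on the dissolved protein you actually recover, which could be much less with that plan. Short, hydrophobic ELPs can stay aggregated well below their assembly temperature, even though longer ones redissolve easily. Yours may still be particulate at 5 °C, and the cold spin would remove it. Trouble is most likely above about 0.4 mg/mL, and you would be at 2 mg/mL.

Steps 2 and 4 below matter most.

1. Keep cycling to a minimum. Lysing in 8 M urea and purifying by metal affinity can leave just one cycle to do.
2. Warm only long enough to aggregate the ELP, spin right away and bury the tube in ice. For your protein, room temperature is warm.
3. Resuspend in ice-cold PBS at over 2.5 mL per milligram, and stay that dilute throughout cycling if practical. For 8 mg, 25 mL will do. Don't rely on dilution to dissolve existing precipitate.
4. Before the cold spin, bath sonicate on ice, topping up the ice as needed. Start with 30 minutes, though pellets can take longer.
5. Measure an unspun aliquot by dynamic light scattering at 5 °C in a prechilled cuvette. Free chains are under about 10 nm, while aggregates are hundreds of nanometers or larger. Contaminants scatter too, so if the sample is crude, spin a little and compare pellet and supernatant on a gel.
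6. If product is still insoluble, add cold buffer and sonicate again. Then spin the batch.
7. Sonicate on ice again after thawing any concentrated stock, since it may already contain aggregates.

Now measure the protein concentration. The moles of dye needed equal the moles of dissolved ELP times your chosen molar excess.

These settings come from one family of tagged constructs, without quantified yields, and other labs have had mixed outcomes. Confirm recovery on a small portion, particularly before going above 1 mg/mL.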